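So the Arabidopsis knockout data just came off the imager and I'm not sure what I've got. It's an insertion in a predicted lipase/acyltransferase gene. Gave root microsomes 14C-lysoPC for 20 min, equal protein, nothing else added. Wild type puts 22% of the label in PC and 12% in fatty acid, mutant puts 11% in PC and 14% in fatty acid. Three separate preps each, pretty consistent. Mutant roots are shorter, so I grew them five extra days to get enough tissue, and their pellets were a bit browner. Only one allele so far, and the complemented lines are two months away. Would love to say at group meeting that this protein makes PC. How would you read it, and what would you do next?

Your mutant microsomes accumulate half as much labelled PC, but you can't yet say that this protein makes it. Without added acyl-CoA, the result fits a transacylase, perhaps transferring an acyl group between two lysoPCs. Similar fatty acid release argues against generally dead membranes, but older, browner roots could have lost one activity selectively, and a second mutation remains possible.

At group meeting, I'd say, "PC labelling from lysoPC is halved in one insertion line, with age-matched controls and complementation to come." Then I'd work in this order:

1. Harvest both genotypes at both ages, pooling more plates for tissue. Include PVPP and DTT during homogenisation to limit phenolic damage.
2. Assay your existing preps mixed together. Less PC than their separate activities predict suggests an inhibitor in the brown material.
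3. Measure endogenous lysoPC in both genotypes, since a bigger pool dilutes your label, and correct for this. Give both the same dose, near the wild-type level, because a large excess may favour hydrolysis.
4. Compare rates at 2, 5 and 10 minutes, since 34% conversion may be beyond the linear range. Count labelled diacylglycerol too, as new PC may end up there. Check prep quality with NADPH-cytochrome c reductase.
5. Confirm transcript loss and order a second allele now.
6. Express the protein in yeast or Nicotiana benthamiana alongside empty vector and a predicted catalytic mutant. PC formation that survives purification would justify your claim.

If your label is in the acyl chain, remember that transfer between two lysoPCs puts up to two labelled chains in each PC.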